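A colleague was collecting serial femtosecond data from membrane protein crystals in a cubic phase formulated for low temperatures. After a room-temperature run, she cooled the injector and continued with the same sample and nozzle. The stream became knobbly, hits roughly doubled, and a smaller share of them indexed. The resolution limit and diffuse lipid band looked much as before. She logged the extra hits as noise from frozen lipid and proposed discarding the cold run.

The run should be kept while a simpler explanation is checked. Crystalline lipid would give sharp wide-angle rings. A phase that remains cubic can instead stiffen on cooling, widen and collect into lumps where the pulses formerly broke it off. A longer path through the sample produces more real hits, including multiple-crystal patterns that are harder to index.

She should first divide indexed frames by all collected frames for each run. The cold one may well be more productive.

Next she should confirm the lipid's cubic range and average dozens of beam-on diameters per temperature, since the nozzle bore does not fix the width. With cold-to-warm ratio r, the expected cold hit fraction is roughly 1 − (1 − Hwarm)^r. For each observed hit fraction H, she should compare the indexed share with the single-crystal share, −(1 − H)ln(1 − H)/H. A large shortfall would justify investigating false hits or damage.

Support for this explanation is limited, so she should look for overlapping lattices directly, try multi-lattice indexing, and compare merging statistics from equal numbers of patterns.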